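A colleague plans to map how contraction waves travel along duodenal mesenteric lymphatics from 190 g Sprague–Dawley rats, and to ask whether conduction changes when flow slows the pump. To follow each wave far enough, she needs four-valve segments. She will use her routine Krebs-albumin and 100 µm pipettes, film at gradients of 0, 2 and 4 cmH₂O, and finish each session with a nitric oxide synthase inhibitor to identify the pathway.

The plan assumes that flow will slow these vessels, but about nine in ten segments this long do not respond under her conditions, probably for want of shear. Two-valve segments are the normal answer. Because mapping needs length, I recommend the following instead.

1. Fill resistance-matched pipettes with Krebs containing 0.5% albumin. Equilibrate each vessel for 45–60 minutes at 3 cmH₂O and 37°C, then superfuse with albumin-free Krebs.
2. Film at inlet/outlet pressures of 3/3, 4/2 and 5/1 cmH₂O for two minutes each. Return to 3/3 for up to ten minutes, and accept only vessels that regain at least 75% of baseline amplitude.
3. Run the first few without supplements. If they slow, she should carry on that way.
4. Give any unresponsive vessel 1–10 µM acetylcholine. A working endothelium normally lowers frequency by about a third.
5. If the vessels are healthy but do not respond to flow, put 1 mM L-arginine in the tubing, pipettes and lumen. Most long segments then show inhibition. This is the main change, and the responses must be reported as pharmacologically enhanced.

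The closing inhibitor step also needs revision. Arginine competes with L-NAME, so slowing often persists at 100 µM in supplemented vessels, and that would not show independence from nitric oxide. Going to 1 mM L-NAME is no solution, because it progressively weakens contractions even without flow.

For maps under blockade, she should use separate, unsupplemented long segments with 100 µM L-NAME. Those cannot prove that flow acts through nitric oxide, since they barely respond to begin with. That evidence should come from unsupplemented two-valve segments, each tested before and after 20–30 minutes in 100 µM bath L-NAME.

I would approve the plan with these changes, keeping the long segments for mapping and the short ones for the pathway.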